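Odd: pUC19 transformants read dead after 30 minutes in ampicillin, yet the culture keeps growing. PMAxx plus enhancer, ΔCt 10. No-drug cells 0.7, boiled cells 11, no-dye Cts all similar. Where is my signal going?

My best bet is the enhancer, which with PMAxx can make even resistant E. coli read dead after ampicillin. The mechanism is uncertain, but the beta-lactamase from pUC19 takes time to clear the drug, so cells may suffer envelope stress and still recover. The enhancer may then let PMAxx in, blocking amplification. Similar no-dye Cts argue against DNA loss. Unstressed cells tolerate the enhancer, hence your 0.7 shift, so no-drug and boiled controls can't reveal this problem.

Alternatively, most cells really are dying and a minority regrows. A ΔCt of 10 suggests about 0.1% remain protected, enough to repopulate a culture over several hours. Plasmid loss in the starter could cause that, though an uninterrupted rise in OD would argue against it.

To separate these, split a 30 minute sample into PMAxx with and without enhancer, each with no-dye and boiled controls. Plate the same sample, and one from time zero, with and without ampicillin. Run the plasmid-free host alongside as a susceptible control.

If counts hold and omitting enhancer restores the signal while the exposed host still reads dead, leave it out for ampicillin. Keep both drug-exposed strains as controls in every run. If counts crash or few starting cells grow on ampicillin, restart from a fresh colony on 100 µg/mL carbenicillin and check your ampicillin concentration. If counts hold but both dye treatments read dead, wash the cells and allow 30 minutes in drug-free broth before staining, or score resistance by growth instead.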